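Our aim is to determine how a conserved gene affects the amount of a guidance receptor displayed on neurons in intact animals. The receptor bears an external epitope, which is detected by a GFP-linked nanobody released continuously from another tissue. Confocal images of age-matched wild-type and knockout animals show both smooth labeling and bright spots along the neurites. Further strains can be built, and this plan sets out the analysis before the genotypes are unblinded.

Green fluorescence in these animals records past as well as present surface exposure. Nanobody enters with its receptor, and the internal pool can be the larger one even with quenching and degradation. Brightness alone therefore cannot measure display.

For surface signal S, internalization rate constant k and internal fluorescence lifetime T, the steady-state total is S(1 + kT). If kT is 2, eliminating uptake causes dimming unless S at least triples.

1. We will fuse a red protein to the receptor's cytoplasmic tail. Red-only spots suggest biosynthetic carriers, while dual-colored spots contain receptor that has reached the surface. Neurons lacking the epitope must lack green labeling.
2. We will identify the dominant wild-type pool, which governs every later interpretation. We will compare summed punctate and diffuse green signal, then photobleach both pools of a directly tagged receptor. Surface receptor should recover laterally and isolated vesicles poorly. Overlap with AP-2 or Rab7 will help distinguish immobile surface clusters from late endosomes.
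3. We will report total green intensity and puncta per micron separately for each genotype. If internal signal dominates and both decline, reduced uptake will be the leading explanation. If surface signal dominates, a block may instead brighten cells.
4. We will inhibit uptake acutely with temperature-sensitive dynamin, heat controls identically and count puncta by region. Their disappearance supports an endocytic origin. Persistence is inconclusive, partly because some uptake can bypass dynamin. In that event, we will verify the block and test their origin using both colors, endosome markers and AP-2 loss.
5. We will examine other causes of dimming by checking red signal for low expression or retention in the cell body, and by confirming nanobody secretion.
6. We will assess distribution with a direct endogenous tag, since overexpression can misplace receptors.

The expectation of dimming rests on one receptor in one neuron type, with internal dominance inferred, so we will measure the effect size in our own system.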